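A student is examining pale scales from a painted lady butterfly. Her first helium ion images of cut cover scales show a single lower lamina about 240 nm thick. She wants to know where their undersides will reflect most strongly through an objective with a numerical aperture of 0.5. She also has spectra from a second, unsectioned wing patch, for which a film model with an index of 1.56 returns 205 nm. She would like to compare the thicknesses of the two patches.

**Question 1. How should she predict the first patch's peak?**

She should confirm the thickness edge-on, tilting the stage until the lamina's upper face gives way to its lower face at the measurement site. She needs twelve or more measurements across three cover scales, with any ground scales analyzed separately.

Ideal maxima follow λ = 2nd·cosθ/(m + ½), where n is 1.56, d is thickness, θ is the angle inside the film and m is an integer. For 240 nm and m = 1, normal incidence gives 499 nm. She should average the spectrum over her thickness readings and illumination cone. The cone takes off about 2.5%, leaving 487 nm.

Stopping there would miss the biggest correction, because real laminae generally show peaks and troughs 40–80 nm farther toward the red. She should add that amount and predict **roughly 525–565 nm**.

**Question 2. Is the second patch's lamina 35 nm thinner?**

The difference is probably larger. The same shift makes thickness fitted from spectra exceed sectioned thickness by 20–25 nm. Her 205 nm corresponds to about 180–185 nm in section, so the estimated difference is **55–60 nm**.

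Imaging errors do not account for this adjustment. Being 5° off edge-on costs only about 1 nm, and allowing for metal coating increases the mismatch. Raising the index would take an unrealistic value near 1.75. The true cause has not been established.

**Question 3. What must she check before relying on these answers?**

The correction rests largely on one setup, and other labs have had mixed results. She should gather her own paired sections and spectra over several thicknesses, fit either a wavelength or a thickness offset, and see whether it predicts specimens omitted from the fit.

A uniform redward displacement does not by itself imply bad sections, but irregular offsets or a different curve shape deserve attention. Index-matched oil will suppress structural color and uncover pigment, while a missing peak may reflect a steep thickness gradient.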